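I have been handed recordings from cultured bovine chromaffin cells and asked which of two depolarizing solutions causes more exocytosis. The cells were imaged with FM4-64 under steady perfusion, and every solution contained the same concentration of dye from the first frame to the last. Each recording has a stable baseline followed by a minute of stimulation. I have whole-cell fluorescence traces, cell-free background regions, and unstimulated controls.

My first question is whether this signal depends on dye leaving a membrane. It does when preloaded vesicles destain into dye-free saline. FM4-64 dissociates slowly and can be retrieved with the membrane despite perfusion, so fusion is undercounted. For that design I would keep a β-cyclodextrin scavenger flowing during stimulation and, because labs report mixed results, confirm that the faster-dissociating FM2-10 destained no faster.

Here, however, the dye is in every solution. Membrane becomes stained as fusion exposes it, and it still contributes to whole-cell fluorescence after retrieval. The increase therefore reports cumulative exocytosis without any dye having to escape. A scavenger would only bind the dye I need for labeling.

I will do the usual analysis. I will subtract background, average the baseline to get F0, and calculate (F − F0)/F0 for each cell. After checking the unstimulated controls for drift, I will compare the two solutions by their initial slopes and their total increases over the minute of stimulation.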